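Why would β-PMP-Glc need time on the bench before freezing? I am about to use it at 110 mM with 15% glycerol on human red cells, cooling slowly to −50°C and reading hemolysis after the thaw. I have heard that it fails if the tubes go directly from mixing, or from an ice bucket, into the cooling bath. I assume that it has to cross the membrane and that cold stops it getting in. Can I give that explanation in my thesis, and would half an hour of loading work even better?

You can state the effect firmly, but its cause is unsettled. Freezing immediately, or after as much as 10 minutes on ice, leaves only about a fifth of the cells intact. After 5–10 minutes at room temperature, about half survive, whereas glycerol alone saves roughly a third. Cold handling therefore puts the additive below its control, although variation among glycerol controls makes the size of that deficit uncertain.

Entry into the cells is one possible explanation. The compound might instead act on the membrane or slow the equilibration of glycerol, and post-thaw hemolysis won't distinguish these ideas. The short warm incubation works whichever is correct.

Don't extend it to half an hour, because survival falls again by then. The losses do not come from cells lysing while they stand at room temperature, so a clear supernatant before freezing is no sign that a long wait is harmless.

Here is a way to run your experiment.

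1. Divide one batch of cells between 15% glycerol alone and 15% glycerol with 110 mM β-PMP-Glc, using replicate 300 µL samples.
2. Start a timer as each sample is mixed, and leave it at room temperature for a fixed interval of 5–10 minutes. Stagger the additions so that every tube, including each control, has equal exposure when cooling begins.
3. Bring the samples to −5°C, nucleate them and hold for five minutes.
4. Cool at 1°C/min to −50°C, then store at −80°C.
5. Thaw at 37°C and compare hemolysis with that of the matched controls.
6. Measure methemoglobin as well, since free para-methoxyphenol can leave cells unbroken with almost all their hemoglobin oxidized.

In the thesis, write that protection requires a brief room-temperature incubation, and list uptake among the candidate explanations. At the bench, set the timer for seven minutes.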